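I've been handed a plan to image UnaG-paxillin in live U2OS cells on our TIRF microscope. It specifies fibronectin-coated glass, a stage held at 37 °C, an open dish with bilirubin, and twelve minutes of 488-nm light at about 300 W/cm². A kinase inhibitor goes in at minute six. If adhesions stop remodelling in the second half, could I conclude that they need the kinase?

Cooling would be most people's first suspect, but the stage is heated throughout. My difficulty is that the treatment arrives as light exposure accumulates in an aerated sample. Strong excitation drives oxidation, which cuts emission short and probably damages cells, so anything added late can be credited with the light's effects.

Here the inhibitor would get that credit. Unprotected Cos7 cells freeze under prolonged epi-illumination at this intensity. TIRF lights less of the cell, and this is another line, so freezing is only a suspicion, but I couldn't yet attribute the arrest to the drug.

I'll try removing oxygen while supplying bilirubin. UnaG still blinks that way, with about fivefold slower off-switching and more photons per event, and Cos7 cells survive for hours afterwards. I need phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% glucose, plus freshly added glucose oxidase at 560 µg/mL, catalase at 400 µg/mL and bilirubin at 0.3–1 µM. Then I'll record vehicle-only movies with and without the enzymes, and follow lit and unlit cells for several hours. Only if protected, vehicle-treated adhesions keep remodelling through minute twelve will I interpret the inhibitor result.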